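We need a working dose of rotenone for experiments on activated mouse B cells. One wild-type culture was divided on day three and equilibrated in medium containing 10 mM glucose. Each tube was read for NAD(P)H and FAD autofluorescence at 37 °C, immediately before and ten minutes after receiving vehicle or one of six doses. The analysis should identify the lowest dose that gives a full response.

Lasting defects, such as impaired mitochondrial DNA replication, can hold activated B cells near resting NAD(P)H levels and raise FAD/(NAD(P)H+FAD) despite reduced respiration. Reports of that reversal are mixed, so it needs checking in any chronic model. Here, normal cells were inhibited for only ten minutes, and the usual interpretation applies: NADH accumulates and the ratio falls. We will calculate the ratio from channel medians, subtract each tube's baseline, and verify that NAD(P)H rose relative to vehicle. We will then select the lowest dose at which the decline levels off.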